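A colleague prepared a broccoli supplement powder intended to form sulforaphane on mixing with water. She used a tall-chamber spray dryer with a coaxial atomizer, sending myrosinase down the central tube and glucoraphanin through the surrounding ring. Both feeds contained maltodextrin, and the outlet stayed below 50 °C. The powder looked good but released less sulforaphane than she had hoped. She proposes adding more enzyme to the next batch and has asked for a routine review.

Before buying more enzyme, she should exchange the lines, so that glucoraphanin enters centrally and myrosinase enters through the ring. Her layout treats heat damage as the main threat, yet under gentle conditions the reaction itself may take more. A bulky protein tends to gather at the droplet surface, which sets first. A small substrate moves readily into the interior, which remains liquid longest. By loading myrosinase there, she has probably brought the two together just where catalysis can continue. With garlic's alliinase and alliin, that choice can be expected to cost over a fifth of the yield, and extra enzyme cannot replace spent substrate.

She can check the existing batch by dissolving some, letting conversion finish, and adding fresh myrosinase. A rise in sulforaphane would support her proposal. A flat reading would suggest that the substrate is gone.

The reasoning is borrowed from the garlic pair, and myrosinase could be slower or more easily damaged at surfaces. She should therefore assay both layouts against a mixture of separately dried ingredients at identical loadings, keeping every sample sealed against humidity.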